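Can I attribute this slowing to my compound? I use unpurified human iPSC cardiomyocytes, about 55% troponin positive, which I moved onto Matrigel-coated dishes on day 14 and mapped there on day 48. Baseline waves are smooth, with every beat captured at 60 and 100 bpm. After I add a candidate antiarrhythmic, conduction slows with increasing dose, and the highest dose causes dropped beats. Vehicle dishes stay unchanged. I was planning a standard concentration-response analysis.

Go ahead with the concentration-response analysis, and treat the slowing as an effect of the compound.

The preparation itself can cause slow conduction and dropped beats when unpurified cultures are dissociated later than roughly day 20. At that age, the myocytes may regroup into islands with poor connections between them. Yours were moved on day 14, within the preferred window of days 12-18, and then spent 34 days in the recording dish, well beyond the 10 allowed for recovery. Being 48 days old at recording does not create that problem. Your smooth baseline waves also show that the sheets were connected before dosing.

For each dish, calculate percentage slowing as 100 × (baseline velocity − treated velocity) / baseline velocity, using the same pacing rate and temperature. Compare this with vehicle dishes recorded over the same interval, and plot it against concentration. Measure velocity only where capture remains 1:1, and report the dropped beats at the top dose as a separate outcome. Replicate across independent differentiations as usual, keeping your present culture schedule.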